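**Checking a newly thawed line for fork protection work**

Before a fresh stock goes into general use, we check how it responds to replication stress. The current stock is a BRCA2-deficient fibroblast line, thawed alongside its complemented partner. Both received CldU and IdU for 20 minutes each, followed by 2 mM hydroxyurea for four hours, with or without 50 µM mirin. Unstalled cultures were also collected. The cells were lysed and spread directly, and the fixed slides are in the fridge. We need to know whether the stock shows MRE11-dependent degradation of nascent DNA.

Use the slides you have. Direct spreading can miss degradation when only one nascent strand is removed, because its labelled partner keeps the tract visible. This appears to happen under RAD52 inhibition and calls for S1 nuclease digestion before spreading. These cells are BRCA2-deficient, however, and lose both nascent strands. Their degradation shows up as shorter tracts without S1.

1. Denature the slides in 2.5 M HCl for about an hour, because the antibodies cannot reach the analogues in duplex DNA. Wash thoroughly with PBS and block with BSA.
2. Stain for CldU and IdU with the usual antibody pair. Process all conditions together so that differences in staining do not masquerade as differences in length.
3. Code the slides and photograph several well-spread regions of each. Blinding prevents you from favouring short fibres in the deficient line.
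4. Measure both colours in roughly 150 isolated, dual-labelled fibres per condition. Requiring both labels selects forks that were already moving before the stall.
5. Divide IdU length by CldU length for each fibre. Equal pulses should give a ratio near one, and degradation lowers it because the newest DNA is lost first.
6. Compare each stalled culture with its own unstalled control, then compare the two lines. Inspect the absolute lengths too, since extensive degradation can reach the CldU tract.
7. Examine the mirin samples. Recovery of IdU length links the loss to MRE11.
8. Repeat with independent cultures and compare their medians, because fibres from one dish are not biological replicates.

Release the stock if hydroxyurea shortens its IdU tracts and both mirin and complementation largely prevent that shortening. If the tracts stay long, check the identity of the line, its BRCA2 status and the freshness of the hydroxyurea.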